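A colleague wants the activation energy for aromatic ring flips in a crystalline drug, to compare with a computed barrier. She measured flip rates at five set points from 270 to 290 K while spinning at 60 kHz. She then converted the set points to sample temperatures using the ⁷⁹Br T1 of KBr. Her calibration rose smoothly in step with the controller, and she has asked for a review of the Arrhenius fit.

The barrier needs firmer temperatures. T1 can track the controller yet exaggerate the span by half, lowering the barrier by a third, and can sit about 10 K from KBr's shift reading. Labs' results vary, so check this probe.

At identical spinning and gas flows, measure T1 and the drift-corrected shift: T = T_ref − (δ − δ_ref)/0.025, anchored at a known slow-spinning temperature. Then run sealed neat methanol: T = 409.0 − 36.54Δ − 21.85Δ² (180–330 K; Δ is the peak separation in ppm). Refit using methanol if another span agrees within 1–2 K. Otherwise, report barriers on every scale.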